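A yeast geneticist would assume that a tracer expressed at its natural level is harmless. Yet my reading says that even this much of a tagged prion fragment can wipe out a mutation's effect on aggregate size. It possibly draws in helper proteins that make up for the mutant's defect.

A retinal physiologist might equally trust a strong, steady signal. But urethane anaesthesia slows the spontaneous oscillation of a degenerating mouse retina while making its spectral peak look cleaner, by an unknown mechanism. In both cases, something added to permit the measurement changes the answer, and nothing looks sick.

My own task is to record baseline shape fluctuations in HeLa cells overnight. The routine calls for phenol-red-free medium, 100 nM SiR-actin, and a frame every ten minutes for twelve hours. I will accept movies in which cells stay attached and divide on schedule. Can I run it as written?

I too would be exposing all my living material to something that contacts the working parts, and then calling the outcome a baseline. My low dose resembles the modestly expressed tracer, and punctual division is my steady retinal signal. Neither shows that shape is untouched. I could count dye-induced blebs as spontaneous fluctuations and overestimate how restless these cells are.

So the routine needs changing. In HeLa cells, 100 nM SiR-actin can produce blebs and aggregates by six hours, probably because it stabilises filaments, and it can distort shape without appreciably delaying division. Adding verapamil can cause blebbing within an hour. I will use SiR-XActin, which binds much more weakly and labels evenly without these artefacts. It goes in at 1 µM, two hours ahead, with no verapamil and no wash. First I will run a fourteen-hour pilot, inspecting the fluorescence for aggregates and comparing circularity and blebbing with solvent-only cells in transmitted light.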